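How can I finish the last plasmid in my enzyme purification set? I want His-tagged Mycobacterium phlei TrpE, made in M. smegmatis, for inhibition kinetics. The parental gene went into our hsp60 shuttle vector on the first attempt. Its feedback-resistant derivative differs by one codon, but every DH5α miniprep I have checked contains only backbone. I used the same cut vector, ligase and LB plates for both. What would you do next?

Most people would repeat the ligation and pick a lot more colonies. That is unlikely to help, since your parental clone shows that the reagents work. The hsp60 promoter is on in DH5α, and cells receiving the uninhibited enzyme probably never form colonies. This can happen on LB and without the enzyme's partner subunit.

Skip E. coli for this construct. Make a fresh ligation with phosphatase-treated backbone, clean it into water, and electroporate M. smegmatis with it. Plate the full recovery under selection, alongside a no-insert control to gauge how much screening you face. Run junction PCR on the colonies, then check amplicons by digest and by sequencing from the promoter through the end of the gene. Do not shuttle the plasmid back for a cleaner miniprep, as it would meet the same barrier.

If protein made in E. coli would do, an inducible T7 vector with BL21(DE3) is also reasonable, because expression stays largely off until induction.

Evidence here is scant and may not cover M. phlei. Fully sequence any late DH5α positive, since an inactivating change would support this diagnosis.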